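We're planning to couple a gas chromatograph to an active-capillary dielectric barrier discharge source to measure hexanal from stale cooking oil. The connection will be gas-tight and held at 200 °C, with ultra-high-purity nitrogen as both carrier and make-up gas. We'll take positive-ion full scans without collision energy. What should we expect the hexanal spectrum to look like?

You are relying on a highly reactive medium to modify your molecule in just one way. Wherever that is assumed, other susceptible bonds may react, leaving less of the expected product and a family of unexpected ones. Protein chemists meet this when a dye intended for cysteine, incubated too long, ends up on amines.

Your expected product is protonated hexanal, MH⁺, at m/z 101. I suspect that it will be weak, with lighter ions dominating, so you could overlook hexanal or misidentify it.

My grounds come from small ketones in very dry air. There the source can still work mainly by proton transfer, rather than forming NO⁺ adducts, using an m/z 29 ion that is probably N₂H⁺. They fragment almost completely, and full scans resemble collision-induced spectra of MH⁺. Your sealed nitrogen supply is also very dry, but both gas and compound differ, so check.

Look for 29 in a blank scanned from m/z 10. Inject pure hexanal, then repeat with about three quarters of the inlet flow bubbled through pure water, after at least eight minutes' equilibration. The share of 101 should rise, although aldehydes can lose water even under gentle protonation. If it does rise, calibrate and measure with humidified make-up gas.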